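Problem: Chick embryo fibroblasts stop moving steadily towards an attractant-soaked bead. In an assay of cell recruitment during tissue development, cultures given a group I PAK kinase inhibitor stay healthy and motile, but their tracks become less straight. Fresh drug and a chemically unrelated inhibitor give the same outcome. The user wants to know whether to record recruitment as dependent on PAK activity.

Possible cause: Inhibited PAK appears to gather as a scaffold in fibroblasts, raising PI3K signalling enough to mask external cues. Unrelated inhibitors and kinase-dead mutants can share this effect.

Action: Measure phospho-AKT, cortactin rings and spreading first, because results differ among laboratories and phospho-AKT actually falls in certain cancer lines. Next, test vehicle, PAK inhibitor, PI3K inhibitor and both, using attractant and blank beads. If co-treatment restores attractant-induced persistence, do not record a catalytic requirement. A defect that outlasts verified PI3K suppression supports one. The test is uninformative if PI3K inhibition alone eliminates the response.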